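Dear student,

Whenever we identify something by one local feature, we lose sight of the variants that don't display it.

Virologists infer that papillomavirus has joined a human chromosome when a chosen piece of its genome drops in abundance. But the genome can be interrupted in many places, and an integration that leaves the chosen piece whole is filed as no integration at all.

People tracing Listeria through a factory screen isolates for a lineage marker gene. Some very close relatives of their reference strain lack it, probably because mobile DNA has cut it out, so discarding negatives throws away real matches. In both fields, the negative pile contains the very thing being sought.

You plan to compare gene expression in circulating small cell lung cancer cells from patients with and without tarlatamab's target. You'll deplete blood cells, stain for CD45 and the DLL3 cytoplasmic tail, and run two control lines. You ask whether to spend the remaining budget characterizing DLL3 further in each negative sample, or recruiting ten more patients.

Your negative pile would also be defined by a single feature. The tail is your marker gene, and your positive line, like the reference strain, vouches only for itself. Since tarlatamab binds outside the cell, your "without" group might include tumors that have its target, blurring the comparison. More patients would be sorted by the same rule.

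Unlike those DNA changes, the suspected change here lies in splicing, so you must examine RNA. It appears that an altered tail can leave abundant cells unstained in a tumor that responds to the drug, though this is far from proven.

Spend the money on the negatives. Label them "cytoplasmic epitope not detected", stain a second aliquot for the extracellular domain without permeabilizing, and sequence the tail-encoding region beside a positive control. Your gene-level counts won't separate isoforms. Admit a sample to the low-target group only if both stains are negative and there is little transcript.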